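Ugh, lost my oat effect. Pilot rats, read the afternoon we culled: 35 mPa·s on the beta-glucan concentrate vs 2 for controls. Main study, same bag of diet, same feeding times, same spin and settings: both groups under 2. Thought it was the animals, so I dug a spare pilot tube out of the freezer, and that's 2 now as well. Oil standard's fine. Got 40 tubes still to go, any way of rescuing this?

Quite possibly, with heat. Your pilot tube dropping from 35 to 2 points to freezing or thawing, assuming the main samples were frozen too. Freezing can hide the whole beta-glucan effect, probably by aggregating it, which heat can often reverse. The alternative is that enzymes cut it, which is permanent. Keep the 40 frozen while you test.

1. Heat leftover supernatants, capped, at 80°C for 10 minutes, then mix, cool and reread. Heat controls too, since they also thicken a little. Recovery well beyond theirs suggests aggregation.
2. If they stay thin, aggregates may have been spun out. Take treated leftovers, pellet included, and heat them capped in boiling water for 10 to 15 minutes with mixing. Cool, spin and read. Run a control too, since heated starch can thicken things.
3. Failing that, split one or two treated tubes while frozen, ideally pilot spares with known values. Boil one piece straight from frozen, and thaw the other quickly, spin cold and read at once. If these are thick but the reheated leftovers aren't, the damage happens during thawing and you can avoid it.
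4. If any of these works, use it on all the remaining tubes and report the method, with readings before and after any heating, since heated values aren't equivalent to fresh ones.

If everything stays near control values, the original viscosity is probably gone. Use the tubes for beta-glucan content, which survives chain cutting, and get viscosity from a small repeat group read on cull day. Don't report the frozen readings as showing no oat effect.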